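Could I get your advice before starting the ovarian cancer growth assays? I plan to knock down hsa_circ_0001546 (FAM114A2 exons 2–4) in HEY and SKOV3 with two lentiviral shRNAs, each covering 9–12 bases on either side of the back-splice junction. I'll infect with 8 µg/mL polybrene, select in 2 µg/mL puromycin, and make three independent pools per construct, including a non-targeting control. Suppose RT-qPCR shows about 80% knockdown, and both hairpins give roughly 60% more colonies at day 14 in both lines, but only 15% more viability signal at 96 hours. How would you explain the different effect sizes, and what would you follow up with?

My first thought is that these assays cover very different lengths of time. A 15% advantage over four days, if sustained, compounds to roughly 1.6-fold as many cells by day 14. That doesn't translate directly into colony number, but it would carry many borderline colonies past the usual 50-cell threshold. Colony formation also demands survival as an isolated cell, which a well-populated viability plate barely tests, and fast growers like HEY may approach confluence by 96 hours, compressing the difference.

Could the hairpins be acting through linear FAM114A2? Each would match only 9–12 contiguous bases of that message, too little for efficient cleavage, so this is unlikely, and primers outside exons 2–4 will confirm it on the same cDNA. Polybrene and puromycin are shared with the control, and agreement across independent pools argues against an integration accident.

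For follow-up, I'd count cells over seven to ten days while keeping them subconfluent, measure EdU incorporation and annexin V staining, and score colony size as well as number. Larger colonies with more EdU labelling would point to faster division, whereas more colonies of unchanged size would point to better single-cell survival. Then I'd overexpress the circle and look for the opposite effect.

The two effect sizes are compatible. They suggest that this circRNA modestly restrains growth, with the longer, low-density assay magnifying the advantage of losing it.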